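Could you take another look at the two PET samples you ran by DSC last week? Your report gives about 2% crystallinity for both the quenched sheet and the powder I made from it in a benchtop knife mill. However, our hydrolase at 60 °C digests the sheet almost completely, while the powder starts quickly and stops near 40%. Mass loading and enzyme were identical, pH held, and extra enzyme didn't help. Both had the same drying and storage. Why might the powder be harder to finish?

My best bet is that milling, probably through frictional heat, turned mobile amorphous PET into a rigid amorphous form that resists enzymes. Neither counts as crystalline, so both samples can read 2%. The powder would start fast on surface area, then stall as accessible material runs out.

It could also be crystallizing during digestion, since milling can leave nuclei and water lowers PET's glass transition enough to allow this near 60 °C. I'd check these in order:

- Overlay the original first heating scans and compare the heat capacity step at the glass transition, which only mobile material produces. Divide its height in W/g by the heating rate in K/s, then by 0.405 J/(g·K), for the mobile fraction. Subtract that and crystallinity from 1 for the rigid fraction. A shift toward rigid beyond replicate scatter (provisionally five percentage points) supports my bet, though DSC can miss surface damage. An earlier or broader cold crystallization peak would support nucleation.
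- Soak both samples in enzyme-free buffer at 60 °C for as long as the powder takes to stall. Dry them at room temperature and run DSC alongside the stalled residue. A rise in only the powder's crystallinity would confirm crystallization, whereas crystalline residue alone could reflect selective digestion.
- If neither explains it, use X-ray diffraction to look for order DSC missed, since the 2% is a small gap between large enthalpies. A larger enthalpy relaxation peak after soaking would instead suggest physical aging.

For the next run, use sheet cut into small squares, or pre-freeze it in liquid nitrogen and cryomill in short bursts, checking that both fractions still match the sheet. Try 55 °C alongside 60 °C. Remelting and quenching the stalled powder should make it digestible again.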